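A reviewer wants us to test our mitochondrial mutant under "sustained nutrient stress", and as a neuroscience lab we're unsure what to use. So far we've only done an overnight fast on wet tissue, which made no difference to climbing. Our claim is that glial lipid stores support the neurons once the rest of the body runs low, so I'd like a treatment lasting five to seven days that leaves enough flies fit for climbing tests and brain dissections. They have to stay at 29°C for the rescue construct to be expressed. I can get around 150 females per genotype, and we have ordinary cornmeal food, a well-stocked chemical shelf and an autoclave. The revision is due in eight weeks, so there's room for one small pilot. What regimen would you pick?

I'd starve them for six days on agar containing the holidic diet's minerals and buffer. Conventional starvation at 29°C usually kills within a few days, but this can stretch survival to ten at best. Your mutant may fail sooner, so pilot it.

1. Per litre, autoclave 20 g agar in 850 mL water. At 60°C, add 100 mL sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃). From separate stocks, add 250 mg each CaCl₂·6H₂O and MgSO₄, 25 mg each FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O, then top up. Verify these amounts against the holidic formula.
2. Pilot about 15 mutant and 15 control females per medium. As a fallback, include cornmeal food diluted to 10% in 1% agar, with preservative restored.
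3. Count deaths daily, and on day six check climbing and abdominal fat (Nile red or BODIPY) against a few fed flies. Aim for clear fat depletion with about 80% of mutants alive.
4. Split the remaining flies of each genotype, including the rescue, between your chosen medium and full food, about five vials of ten each. Use age-matched, mated females, first fed at 29°C for two to three days to induce the rescue.
5. Change vials every two days and humidify the incubator, because agar dries quickly at 29°C.
6. Test climbing at a fixed time of day, then dissect those flies for glial and fat body droplets. Analyse the genotype by diet interaction, with vials as replicates.

If mutants die too early on both, shorten the treatment to four days. I'd avoid the usual 5% sucrose diet, because it can preserve or increase fat stores.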